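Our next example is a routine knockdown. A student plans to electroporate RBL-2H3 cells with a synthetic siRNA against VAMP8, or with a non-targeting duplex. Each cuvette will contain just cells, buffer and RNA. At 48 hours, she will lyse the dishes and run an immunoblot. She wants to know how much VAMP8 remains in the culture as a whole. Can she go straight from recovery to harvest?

She can. Recall that a day of G418 is worthwhile when only some RBL-2H3 cells have received a neomycin-resistance plasmid and a pooled assay might miss what happens in them. Now consider her cuvette. Nothing in it confers resistance, so G418 would kill cells whether or not they took up siRNA. Besides, the culture-wide average is exactly what she wants. She should keep the cells in ordinary medium, harvest on schedule and compare VAMP8 with the non-targeting sample after correcting for loading.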